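Impatiens buds can be mistaken for tissue that refuses foreign genes. The customary two or three days with the gene-delivering bacterium Agrobacterium achieve little, yet six days work well, for unknown reasons.

A reactive ceramic for bone repair can likewise be mistaken for harmless. Red blood cells survive an hour beside it but burst over a day, possibly because it keeps releasing ions. Both customary tests finish before the response develops.

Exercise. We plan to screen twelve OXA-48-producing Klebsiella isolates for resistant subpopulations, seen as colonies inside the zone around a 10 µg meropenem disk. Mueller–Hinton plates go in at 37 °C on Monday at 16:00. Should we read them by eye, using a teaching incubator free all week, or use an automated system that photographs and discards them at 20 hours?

Solution. The machine makes absence final at a time chosen for ordinary growth, so anything slower counts as nothing. Surviving bacteria, like the buds and the ceramic, may show their effect too late, and heteroresistance would be undercounted.

Read by eye. In OXA-48-like producers, colonies can be invisible at 20 hours and evident at 40. Measure and photograph the zones on Tuesday at noon, mark clear ones "undetermined", and reincubate until Wednesday at 08:00. Waiting here also gives the drug time to decay, so carry a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam, an OXA-48 inhibitor, throughout. Both zones should stay clear. Repeat the run if the susceptible strain's does not.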